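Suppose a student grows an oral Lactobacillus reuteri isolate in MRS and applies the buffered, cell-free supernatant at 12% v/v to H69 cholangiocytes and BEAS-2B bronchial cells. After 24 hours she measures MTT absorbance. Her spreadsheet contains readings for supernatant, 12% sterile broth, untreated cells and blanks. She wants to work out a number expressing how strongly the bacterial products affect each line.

A quick comparison with untreated cells would blame the bacteria for damage done by MRS, and would probably call them selectively toxic to airway cells.

Start by defining viability as V = 100 × (treated − blank)/(untreated − blank). At concentration c, let M(c) be viability in broth alone. If bacterial activity leaves a fraction R(c) of that signal, supernatant viability is S(c) = M(c) × R(c). Hence R(c) = S(c)/M(c).

Now allow an error e in S. It becomes an error of e/M in R. An error of three percentage points shifts R by about 0.03 when M is 90, but by 0.6 when M is 5. Error in M adds to this, and the remaining cells are already injured. Matching the control therefore works only while M stays high.

M also depends on the line. It can reach 50 at about 3% MRS for BEAS-2B within 24 hours, a tenth of what H69 requires. Her 12% is about four times that bronchial halfway dose. The procedure follows from these facts.

1. Measure M with uninoculated, pH-matched broth on each line, holding medium, seeding and exposure as in the real assay.
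2. Cover 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%, adding doses towards 40% for H69. Measure S over the same series.
3. Define each ceiling as the largest c with M of at least about 90. For BEAS-2B it may fall below 1%.
4. Calculate R only up to that ceiling, and plot S and M together. An R near 1 shows no toxicity beyond the broth's.
5. Compare R between lines at a shared dose no higher than the lower ceiling, keeping 12% merely as a reference.

The tenfold gap has a narrow evidence base and may partly reflect culture conditions, which is why step 1 cannot be skipped.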